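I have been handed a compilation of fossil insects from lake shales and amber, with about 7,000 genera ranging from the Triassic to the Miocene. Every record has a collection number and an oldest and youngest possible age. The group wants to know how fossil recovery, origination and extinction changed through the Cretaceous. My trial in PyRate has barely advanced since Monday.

With this many genera I need Gibbs sampling of origination and extinction times. My instinct is to add -mG, since beetles fossilise more readily than moths. But Gamma heterogeneity combined with Gibbs can converge falsely, probably through poor mixing: each replicate looks settled, yet their preservation rates differ widely. Reports come from marine genera, and I cannot assume insects escape it. Without -mG, Gibbs should closely match Metropolis-Hastings, so I will omit it and confirm that match on a subset.

I will keep records either side of the Cretaceous and make ten replicates, drawing one age per collection. I will choose the preservation model with -PPmodeltest, set -pP 1.5 0, and run 10 million iterations with 10% burn-in, extending until all effective sample sizes exceed 200.

That only describes where each chain has been, so before pooling I must overlay the replicates' preservation rates bin by bin. Large gaps call for independent chains on identical ages.

Gibbs blurs diversification rates, so mean times from -ginput go into LiteRate for an initial 200 million iterations, pooled after burn-in once converged. My report must say that preservation differences among lineages were ignored.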